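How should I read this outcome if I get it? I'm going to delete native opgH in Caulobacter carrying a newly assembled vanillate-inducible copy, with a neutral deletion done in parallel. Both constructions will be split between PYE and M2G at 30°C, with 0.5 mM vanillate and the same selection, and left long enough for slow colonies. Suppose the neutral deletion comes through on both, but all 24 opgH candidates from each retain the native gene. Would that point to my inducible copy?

Most people would first check whether the inducible copy works, and that is the right move here. OpgH is essential, so cells can lose the native gene only if the other copy does its job. When it doesn't, the survivors are those that kept the original.

Had you used PYE alone, I would have questioned the plates. OpgH depletion strains can fail to turn up in PYE while being obtainable in M2G, even though they grow well in PYE with inducer afterward. But your design already includes M2G, with vanillate and enough time, so that can't account for this outcome. Recovery of the neutral deletion would also show that the general procedure works.

The result wouldn't prove that the strain is impossible, or tell you exactly which defect you have. Sequence the inducible copy with its promoter and ribosome binding site, confirm its integration, and check that your vanillate stock induces expression. Compare the parent with and without inducer for signs of construct toxicity. Fix any complementation or toxicity problem before screening more colonies.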